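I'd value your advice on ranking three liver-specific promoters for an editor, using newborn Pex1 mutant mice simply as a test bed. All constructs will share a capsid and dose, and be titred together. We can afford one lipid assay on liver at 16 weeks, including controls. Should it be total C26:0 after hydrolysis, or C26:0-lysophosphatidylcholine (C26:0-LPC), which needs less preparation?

Unequal dosing is what usually spoils such rankings, but titring the stocks together covers that.

Your choice treats a whole and one of its parts as interchangeable gauges. A part that is replenished and removed by its own routes can hold steady as the whole shrinks, and a gauge that holds steady can't rank anything. With the LPC, you risk ordering your promoters by noise, or rejecting all three.

Despite their common fatty acid, the two readouts behave differently in these mice. With about half the liver alleles corrected, total hepatic C26:0 approaches wild type by 16 weeks, while hepatic C26:0-LPC remains around untreated levels. The reason is still open.

Choose total C26:0. Score each promoter as (untreated − treated) / (untreated − wild type), with a confidence interval. If several approach full rescue, separate them by editing percentage or at a lower dose, keeping the same lipid assay.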